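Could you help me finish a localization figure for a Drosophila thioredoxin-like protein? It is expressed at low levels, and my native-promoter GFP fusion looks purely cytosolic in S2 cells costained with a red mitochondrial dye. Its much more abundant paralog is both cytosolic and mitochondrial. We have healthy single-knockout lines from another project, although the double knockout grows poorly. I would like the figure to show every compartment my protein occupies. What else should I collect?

Most people would book a more sensitive microscope, but that may give you the same incomplete answer. While a plentiful, redundant paralog is present, a scarce protein can escape detection in a compartment they share.

Your most valuable resource is the paralog's single knockout. Verify it, then transfect it and the parental line with your existing construct on the same day. Leave out the sickly double. Add parental wells with an actin-promoter fusion as a second test, and others with tagged paralog as a positive control.

Once expression appears, set cutoffs using dye-only cells from each line. Keep acquisition identical, expose for mitochondria and judge overlap slice by slice. Tally the share of positive cells in each independent transfection.

Mitochondrial labeling in both tests supports targeting, while labeling only under the actin promoter could be an artifact. Check for transcript induction in the knockout, and label every panel with genotype and promoter. The precedent is a single plant gene pair, so see whether adding the paralog back reverses any change.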